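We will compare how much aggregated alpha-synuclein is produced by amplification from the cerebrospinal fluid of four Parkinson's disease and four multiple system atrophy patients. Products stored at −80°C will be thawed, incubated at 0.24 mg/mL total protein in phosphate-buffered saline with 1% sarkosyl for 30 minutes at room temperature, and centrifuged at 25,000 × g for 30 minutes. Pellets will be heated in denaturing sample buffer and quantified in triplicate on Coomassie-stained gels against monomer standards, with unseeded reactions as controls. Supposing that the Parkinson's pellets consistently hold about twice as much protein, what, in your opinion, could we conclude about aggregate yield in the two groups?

Your Coomassie band reports protein that survives 1% sarkosyl and then sediments at 25,000 × g. Its intensity therefore depends on both how much aggregate was made and what fraction reaches the pellet. Sarkosyl is often used to isolate aggregates, but amplified alpha-synuclein fibrils need not resist it completely. Different folds can dissolve, or disperse into poorly sedimenting pieces, to different degrees, and Parkinson's and multiple system atrophy seeds are expected to produce different folds.

Imagine that there were no yield difference at all. If both groups converted the same amount of monomer, but 80% of the Parkinson's aggregate and 40% of the multiple system atrophy aggregate pelleted after treatment, you would see exactly your result, consistently across patients. Those figures are illustrative, but a difference of that size is quite plausible between strains. If both reactions reached a plateau with most monomer consumed, it would be the likelier explanation. Unseeded reactions control for spontaneous aggregation and monomer standards calibrate the stain, but neither measures recovery of each fibril type.

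Soluble protein trapped in the pellet could also add signal, although a few percent of carried-over liquid would hardly double a substantial band, and the unseeded pellets would reveal it.

You could conclude that the Parkinson's products contain about twice as much sarkosyl-resistant, sedimentable alpha-synuclein per unit of total protein. You could not conclude that they produced twice as much aggregate. To measure yield, split each whole reaction, incubate with and without sarkosyl, and quantify both supernatant and pellet, checking that they add up to the input. Include a harder detergent-free spin, around 100,000 × g, to recover short fibrils and measure the remaining soluble protein. If the twofold gap persists there, with correspondingly less soluble protein in the Parkinson's samples, it supports higher yield. If it appears only with sarkosyl, you have measured a difference in detergent resistance.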